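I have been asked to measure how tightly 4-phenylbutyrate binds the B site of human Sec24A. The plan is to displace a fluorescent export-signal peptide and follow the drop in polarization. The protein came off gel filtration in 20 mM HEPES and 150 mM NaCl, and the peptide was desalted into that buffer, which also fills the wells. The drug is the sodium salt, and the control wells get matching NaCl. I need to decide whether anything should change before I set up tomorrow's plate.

With a ligand this weak, my first thought is competition from the buffer. The B site holds carboxylates with a cluster of arginines, and acetate can sit there too. If the assay or protein stock were in something like KHM, with over 100 mM acetate, I could underestimate the affinity and would exchange everything into chloride. But the protein, peptide, wells and salt controls are in chloride already, so there is no acetate to remove. I will run the titration as written and fit it with the usual competition model.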